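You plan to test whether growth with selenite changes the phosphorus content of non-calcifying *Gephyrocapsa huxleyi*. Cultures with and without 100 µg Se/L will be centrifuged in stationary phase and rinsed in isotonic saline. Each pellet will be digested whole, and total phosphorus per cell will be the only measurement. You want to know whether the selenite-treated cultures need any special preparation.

Special preparation is called for when selenite background interferes with selenium analysis. Extracts of this alga contain more selenite after plain saline washes than after washes with 25 mM phosphate, which changes both the apparent internal selenite and the organic share of selenium.

Here the pellets are being analyzed for phosphorus. No selenium value enters the result, so there is no selenite figure for the wash to distort. Adding phosphate would also contaminate the samples with the very element being measured.

Use the ordinary procedure for treated cultures and controls alike.

1. Collect the cells at 5,700 × g for 20 minutes in a centrifuge cooled to 4 °C.
2. Rinse three times with ice-cold 0.6 M NaCl and 2.38 mM NaHCO₃, pelleting for 10 minutes at 3,800 × g and 4 °C each time.
3. Count the recovered cells, then digest them alongside a reagent blank.

Subtract the blank, express phosphorus per cell, and keep the same phosphate-free rinse throughout the experiment.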